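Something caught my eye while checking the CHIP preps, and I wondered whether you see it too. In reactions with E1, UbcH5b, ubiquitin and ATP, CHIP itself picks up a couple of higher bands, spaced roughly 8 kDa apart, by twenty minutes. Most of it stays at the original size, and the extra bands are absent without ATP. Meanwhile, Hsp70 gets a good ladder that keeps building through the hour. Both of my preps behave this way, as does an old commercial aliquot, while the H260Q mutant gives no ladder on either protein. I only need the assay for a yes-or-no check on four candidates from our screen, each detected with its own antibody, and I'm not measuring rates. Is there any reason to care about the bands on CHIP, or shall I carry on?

Carry on. Those bands are almost certainly CHIP autoubiquitination, which is normal with UbcH5b. The spacing fits single ubiquitin additions, they need ATP and a working U-box, and three preps agree. With most CHIP unmodified and the Hsp70 ladder still building, your enzyme has plenty of activity.

Run each candidate for an hour alongside no-ATP and H260Q controls, with Hsp70 as the positive. Include one complete reaction without the candidate, so you know its antibody isn't picking up anything else in the mix.

If a candidate is negative, retry it with Hsp70 and Hsp40 before calling it a no, since CHIP reaches many substrates through chaperones.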